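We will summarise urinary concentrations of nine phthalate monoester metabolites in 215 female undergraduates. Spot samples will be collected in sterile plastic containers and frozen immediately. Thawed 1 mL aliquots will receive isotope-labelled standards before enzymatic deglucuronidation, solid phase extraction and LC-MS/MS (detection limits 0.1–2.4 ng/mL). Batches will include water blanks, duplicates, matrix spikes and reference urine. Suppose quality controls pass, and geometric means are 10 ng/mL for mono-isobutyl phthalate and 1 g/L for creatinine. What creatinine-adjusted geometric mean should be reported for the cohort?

Each participant's metabolite concentration will be divided by her own creatinine concentration, and the ratios will be averaged on the log scale. The geometric mean of these ratios equals the ratio of the two geometric means, provided both come from the same samples, so the cohort figure can be calculated directly.

Plastic containers raise the question of contamination, but plastics shed mainly the parent diesters, whereas this assay measures monoesters formed by metabolism. Immediate freezing limits any conversion after collection, and the passing blanks argue against meaningful laboratory background. The labelled standards correct for extraction losses and matrix effects, and 10 ng/mL is about four times even the highest detection limit, so the handling of non-detects should have little influence.

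A concentration of 10 ng/mL is 10 μg/L, which is then divided by 1 g/L of creatinine. We will report a creatinine-adjusted geometric mean for total mono-isobutyl phthalate of 10 μg/g creatinine, with a 95% confidence interval calculated from the individual log ratios.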